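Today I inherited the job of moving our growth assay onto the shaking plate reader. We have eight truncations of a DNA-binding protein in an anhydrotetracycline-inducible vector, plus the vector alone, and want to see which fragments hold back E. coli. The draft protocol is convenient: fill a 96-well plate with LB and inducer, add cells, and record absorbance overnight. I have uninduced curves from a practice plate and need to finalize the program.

The program needs a pause for adding inducer. In wells, as in flasks, exposure from the beginning may slow the vector-only cells, making an inhibitory fragment look ordinary. Wells of plasmid-free host would give me no warning, since those cells can grow normally at the same dose.

First I will calibrate the reader against cuvette OD600 at my fill volume, because the light paths differ. Three independent cultures per plasmid will grow without inducer to the equivalent of 0.5. Each then goes into paired wells, one receiving anhydrotetracycline to 0.2 µg/mL and the other solvent.

Using blanked, calibrated readings, I will compute D = log2(two-hour OD / OD at addition) and subtract the solvent well's D from its partner's. Fragments scoring below the vector alone are inhibitory.

I cannot assume that 0.5 suits a plate, and it leaves little time for weak effects. My first plate will therefore test the vector alone, induced at 0.1, 0.25 and 0.5. I will adopt the earliest addition whose curve matches its solvent partner.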